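Pooled stem cell screens are meant to find the transcription factors that drive differentiation. Potent factors act within a day, but their cells then divide slowly and die more often while their neighbours multiply. A harvest several days later therefore loses strong hits. In general, a first observation describes only what remains of everything that preceded it.

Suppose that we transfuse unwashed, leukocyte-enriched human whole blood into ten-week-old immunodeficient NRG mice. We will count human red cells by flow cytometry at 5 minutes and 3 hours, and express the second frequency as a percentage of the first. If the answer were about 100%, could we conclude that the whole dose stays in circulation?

The reference sample comes after an unobserved interval, and a fast change within that interval gets absorbed into the starting value. The 5-minute bleed corresponds to the late harvest, and cells that leave the blood early to the missing hits. A result of 100% could conceal a large loss. Unlike those hits, however, blood cells may reappear, so moving one sample earlier isn't enough.

In the related NSG strain, this product is already in a trough at 5 minutes, probably through sequestration. Normalized red cells tend to rise above 100% over 2–4 hours, with no visible dip. Suspect the same in NRG mice, and check before claiming full recovery:

1. Add about 20 µl of washed fluorescent mouse red cells to each dose, and measure the human-to-tracer ratio.
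2. Sample a pilot densely from 1 minute, continuing to 4 hours.
3. Divide each blood ratio by the injected ratio to obtain recovery.
4. Confirm that the tracer is stable. Temporary sequestration should then appear as an early fall in recovery followed by a rise.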